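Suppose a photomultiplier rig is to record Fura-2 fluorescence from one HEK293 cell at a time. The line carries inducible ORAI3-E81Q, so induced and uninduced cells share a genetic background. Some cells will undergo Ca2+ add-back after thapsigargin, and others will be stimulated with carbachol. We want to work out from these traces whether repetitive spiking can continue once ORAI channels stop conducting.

Start with the cell's calcium balance:

Change in total cell Ca2+ = entry − extrusion.

Each spike releases stored Ca2+. Much is recaptured, but some is pumped out of the cell. Continued spiking therefore requires roughly:

Average entry rate ≥ Ca2+ lost per cycle × spike frequency.

With no entry and working pumps, a cell fires initially and then runs down.

A flat add-back establishes a different inequality:

Entry after thapsigargin < detection limit.

Both inequalities can hold at once, whether a camera or a photomultiplier collects the light. Indeed, pore mutants flatten the HEK293 add-back while only partly inhibiting oscillations. Undetectably small store-operated influx is the likely explanation, though carbachol might instead open an ORAI route that thapsigargin misses.

Under either explanation, removing any entry that still supports spikes must reduce late spiking. That gives the procedure.

1. Establish oscillations in most uninduced cells, using 10 µM carbachol and 2 mM Ca2+.
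2. Collect 15-minute traces from uninduced cells and confirmed expressers, each with and without 5 µM Gd3+ to remove the entry term. Deleting all three ORAI isoforms also provides this reference, whereas deleting ORAI1 leaves two. Never use 1 mM Gd3+, which removes the extrusion term too and lets trapped Ca2+ keep cycling.
3. Require a first spike in all groups and rundown in uninduced cells given Gd3+. Otherwise, fix the assay.
4. Compare late spikes. A reduction by Gd3+ in expressers means partial block. Rundown matching the Gd3+-treated controls, with nothing added by Gd3+, means functionally complete block under these conditions.

The balance does not say which outcome a given cell will show. ORAI1-E106Q, for example, permits oscillations in HEK293 cells but largely stops them in HSG salivary cells. Run all four groups for each new cell type, stimulus or induction level, and classify the block from them.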